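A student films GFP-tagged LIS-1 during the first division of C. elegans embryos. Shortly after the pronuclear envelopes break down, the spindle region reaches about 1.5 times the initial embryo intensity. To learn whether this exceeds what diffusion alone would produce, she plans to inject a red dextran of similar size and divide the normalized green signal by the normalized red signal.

Question 1: How could her calculation mislead her?

Answer: Dextran also builds up in the spindle region. Were it enriched 1.5-fold, she would obtain 1.5/1.5 = 1 and overlook real enrichment.

Question 2: Would a smaller dextran rescue the design?

Answer: It probably would not. Different sizes build up almost simultaneously, so she should change the chemistry.

Question 3: What should she divide by?

Answer: She should use the normalized plateau signal of labeled polyethylene glycol (PEG), which does not build up. Because supporting evidence is sparse, she should first verify that its spindle-to-cytoplasm ratio settles near one.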